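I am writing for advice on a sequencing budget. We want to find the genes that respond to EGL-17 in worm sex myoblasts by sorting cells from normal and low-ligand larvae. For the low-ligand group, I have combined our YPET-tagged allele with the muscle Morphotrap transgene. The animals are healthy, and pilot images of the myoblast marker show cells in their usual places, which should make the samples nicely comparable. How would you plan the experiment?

The usual approach is to trust the trap because it matches the tag, but Morphotrap can fail to capture EGL-17::YPET even though it works on Wnt. You could end up sequencing two groups with the same ligand supply and calling responsive genes unresponsive.

Validate the low-ligand condition before buying libraries. Unless you can see YPET collecting on the trap, replace it with one integrated copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH, so that muscle soaks up EGL-17 through its natural receptor.

Check by spinning disk that muscles beside the source gain ligand only in this strain, and that they otherwise look normal. Then measure ligand per myoblast at your sorting stage, restricting both strains to cells centred over P6.p so that distance cannot explain the difference. Compare them with a Mann–Whitney test, and proceed once you see a reduction.

Budget for a partial effect. Roughly half the myoblasts will still arrive, although with less ligand. A sorted pool will mix these with misplaced cells, so some expression changes may reflect location and will need checking in correctly placed cells.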